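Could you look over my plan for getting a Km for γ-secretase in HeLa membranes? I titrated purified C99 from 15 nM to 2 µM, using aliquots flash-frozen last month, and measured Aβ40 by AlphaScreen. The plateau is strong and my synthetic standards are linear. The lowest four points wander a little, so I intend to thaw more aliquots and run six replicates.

Purify new C99 instead, and start reactions immediately after eluting, neutralizing and quantifying it. Frozen C99, especially after a week at −80°C, can retain strong activity at saturation while distorting low-substrate signals. The evidence is limited, but aggregates probably bridge the beads. Synthetic standards miss this, and replicates cannot remove bias.

Read promptly, and serially dilute real low-substrate reactions against standards with matching C99. Calculated Aβ multiplied by dilution factor should stay constant within replicate error. Fit Km only from data that pass.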